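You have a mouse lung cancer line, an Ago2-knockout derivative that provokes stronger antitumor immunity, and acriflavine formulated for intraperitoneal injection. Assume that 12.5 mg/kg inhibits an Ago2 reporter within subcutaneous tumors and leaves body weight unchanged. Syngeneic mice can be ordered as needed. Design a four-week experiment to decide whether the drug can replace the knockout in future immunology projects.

Poor delivery need not concern us, because the reporter responds inside the tumor.

The important asymmetry is in which cells are affected. A graft's mutation stays in the graft, but an injected agent also acts on the host, so the same outcome may have a different cause. Here leukocytes are exposed only in the drug arm, and a design based on size alone could approve an immunosuppressive replacement.

Indeed, acriflavine can match the knockout's growth effect independently of adaptive immunity while halving leukocytes, possibly through toxicity. Deletion needs adaptive immunity and roughly triples them. This is not consistent across laboratories and must be tested.

I would compare drug with vehicle, and knockout with wild type, in immunocompetent and Rag2-deficient mice. For each pair I would calculate R, the mean intervention volume divided by the mean control volume, and test the interaction with host on log volumes. Separate animals would provide CD45+ counts per milligram on day five and later. The drug qualifies only if, like the knockout, it increases infiltration and its R approaches 1 in deficient hosts.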